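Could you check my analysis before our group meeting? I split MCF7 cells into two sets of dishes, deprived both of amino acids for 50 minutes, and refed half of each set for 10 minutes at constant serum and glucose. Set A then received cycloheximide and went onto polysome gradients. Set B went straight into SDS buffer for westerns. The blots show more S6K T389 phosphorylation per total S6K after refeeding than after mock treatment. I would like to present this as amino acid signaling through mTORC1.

Go ahead with that interpretation. I checked where the cycloheximide went, because living cells exposed to it can lose NPRL2, a GATOR1 component that holds mTORC1 back. Their S6K signal then cannot be assigned wholly to amino acids. Your westerns, however, come from set B, which never encountered the drug.

The ordinary analysis is enough. Quantify unsaturated bands, divide phospho-T389 by total S6K in each lane, and plot refed against mock-treated dishes for each biological replicate. Label the difference as the mTORC1 response to amino acid refeeding.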